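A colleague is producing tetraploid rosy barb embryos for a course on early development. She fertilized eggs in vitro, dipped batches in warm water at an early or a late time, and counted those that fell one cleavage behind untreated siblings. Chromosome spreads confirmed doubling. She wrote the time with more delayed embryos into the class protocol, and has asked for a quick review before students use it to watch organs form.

Her counts establish doubling, but they cannot show which embryos will stay healthy. In zebrafish, health depends on the stage heated, and tolerance peaks in the roughly two minutes between pronuclear fusion and first prophase, which both customary times miss. This is untested in barbs. She should locate that stage by staining DNA and tubulin in timed, unheated samples, then shock siblings at two-minute intervals around it, alongside her original times. Across several clutches, she should choose by normally formed tetraploids per egg treated, scored at the age students will examine.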